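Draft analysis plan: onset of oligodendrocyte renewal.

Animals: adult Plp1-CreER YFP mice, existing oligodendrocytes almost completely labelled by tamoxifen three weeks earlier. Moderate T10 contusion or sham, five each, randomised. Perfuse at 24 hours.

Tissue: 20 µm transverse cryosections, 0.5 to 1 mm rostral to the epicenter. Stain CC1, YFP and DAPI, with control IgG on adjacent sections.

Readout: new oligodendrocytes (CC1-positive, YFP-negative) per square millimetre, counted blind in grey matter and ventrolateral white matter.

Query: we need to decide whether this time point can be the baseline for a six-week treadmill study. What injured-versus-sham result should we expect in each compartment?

Twenty-four hours is very short for precursors to respond to injury and become mature oligodendrocytes. True renewal should therefore be near sham levels in both compartments, with a small background from incomplete recombination and three weeks of normal differentiation. The readout, however, counts any unlabelled cell that stains with CC1.

Residual tamoxifen should be minor after three weeks. Dying oligodendrocytes could lose YFP and contribute some false positives. Leaked serum IgG could also attract the anti-mouse secondary, but the adjacent control sections should reveal that.

Control IgG cannot reveal specific CC1 binding in the wrong cells. Although raised against APC, CC1 recognises Quaking 7, an RNA-binding protein that is not exclusive to oligodendrocytes. Astrocytes express Quaking proteins, which also participate in cellular stress responses. Within a millimetre of a contusion, stressed astrocytes, and possibly neurons, could cross the staining threshold within a day. Being YFP-negative, they would be scored as new oligodendrocytes, however carefully the counting was blinded.

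Grey matter seems most exposed, since it takes the greater early damage and is rich in these cell bodies. Ventrolateral white matter is relatively spared and has almost no neuronal somata, although its astrocytes could contribute.

The likeliest result is thus an apparent increase over sham in grey matter and a smaller or absent increase in white matter, with little real renewal in either. The lack of true renewal is a confident expectation, while the size and distribution of the artefact are less certain. This time point should serve as the treadmill baseline only if new oligodendrocytes are also required to be Sox10-positive, with that definition applied at both 24 hours and six weeks.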